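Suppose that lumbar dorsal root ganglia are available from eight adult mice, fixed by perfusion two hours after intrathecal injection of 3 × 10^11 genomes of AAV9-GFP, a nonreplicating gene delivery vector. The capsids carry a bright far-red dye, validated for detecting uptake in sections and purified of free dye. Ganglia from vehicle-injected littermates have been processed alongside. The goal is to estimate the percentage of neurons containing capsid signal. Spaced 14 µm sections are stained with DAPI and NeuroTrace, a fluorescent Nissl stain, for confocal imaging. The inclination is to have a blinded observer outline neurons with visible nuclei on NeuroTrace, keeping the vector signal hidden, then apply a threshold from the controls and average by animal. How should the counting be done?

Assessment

Outlining on NeuroTrace works only if neurons containing capsid remain as recognizable as those without it. The stain mainly reports ribosomal RNA, which can disperse after injury or be degraded during a productive infection. If uptake dimmed it, positive neurons would drop out of the count. But this vector does not replicate, and two hours is too short for appreciable GFP production or chromatolysis, which usually develops over days. I see no credible route to selective loss of those neurons.

The capsids are still moving at that time, with some inside endosomes and others around the satellite glia that closely wrap each neuron. Could outside signal be scored as uptake? Confocal optical sections are around a micrometer thick, whereas these cell bodies span roughly 15 to 50 µm. A plane through the nucleus therefore gives ample interior to measure, and the Nissl outline and DAPI help distinguish the surrounding glia. Fixation stops further trafficking, free dye has been removed, and the endpoint is capsid signal, which makes no claim about transduction.

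Autofluorescence from lipofuscin could mimic puncta, but it is generally weaker in the far red, and littermate ganglia processed alongside provide the appropriate background for the threshold. Hiding the vector channel also prevents bright cells from attracting the observer's attention.

Large neurons appear in more sections than small ones, which matters if uptake varies with size. Requiring a nucleus removes much of that bias. For illustrative nuclear diameters of 10 and 15 µm in 14 µm sections, the relative sampling chances are 24 to 29. Even if equally common populations were 30% and 70% positive, the estimate would move only from 50% to about 52%. Spacing the sections prevents double counting.

I am fairly confident that the proposed counting is sound. Have the blinded observer outline nucleated neurons on NeuroTrace with the vector channel hidden, apply the control-derived threshold, calculate each mouse's percentage, and average across the eight animals as planned.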